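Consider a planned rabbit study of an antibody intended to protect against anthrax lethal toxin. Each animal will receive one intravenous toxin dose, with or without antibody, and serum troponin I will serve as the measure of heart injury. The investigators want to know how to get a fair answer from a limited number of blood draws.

The usual economy is to draw blood once, when animals look ill, but this assumes that illness and troponin release coincide. In one mouse strain, at least, they do not: after intraperitoneal dosing, markers rise within hours and can be normal in sick animals with damaged hearts.

Could one early draw serve instead? That would assume an early peak, and findings vary between laboratories. In intravenously dosed rabbits, troponin peaks at about 48 h or keeps rising through 72 h.

Since neither appearance nor another species locates the peak, the draws must bracket it. This gives samples at about 24 and 48 h, an optional one at 6–8 h, and another at 72 h if levels are climbing and humane endpoints allow. Earlier illness means earlier draws. Since collection can itself affect the reading, use ear vessels and sample vehicle controls in parallel.

Verify the course in a few rabbits without antibody. If troponin is elevated at 48 h, retain both main draws for the antibody comparison, adding 72 h if it is still rising.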